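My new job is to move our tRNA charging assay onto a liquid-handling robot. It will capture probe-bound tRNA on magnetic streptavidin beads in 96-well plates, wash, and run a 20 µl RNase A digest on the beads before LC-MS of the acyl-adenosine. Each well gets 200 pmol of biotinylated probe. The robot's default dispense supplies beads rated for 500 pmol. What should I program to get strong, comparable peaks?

Signal from a small on-bead digest can fall as bead mass rises. Doubling beads that already cover the probe costs about 60% for *E. coli* phenylalanine tRNA on one bead product. Whether my plates behave that way is open, but I cannot assume the generous default is harmless.

I will start at half the default, which still covers my probe, and run replicate wells of one RNA preparation at both settings. If I need more signal, I will load more RNA. Whichever dispense gives the higher normalized signal goes into the program, with one RNA input for every well.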